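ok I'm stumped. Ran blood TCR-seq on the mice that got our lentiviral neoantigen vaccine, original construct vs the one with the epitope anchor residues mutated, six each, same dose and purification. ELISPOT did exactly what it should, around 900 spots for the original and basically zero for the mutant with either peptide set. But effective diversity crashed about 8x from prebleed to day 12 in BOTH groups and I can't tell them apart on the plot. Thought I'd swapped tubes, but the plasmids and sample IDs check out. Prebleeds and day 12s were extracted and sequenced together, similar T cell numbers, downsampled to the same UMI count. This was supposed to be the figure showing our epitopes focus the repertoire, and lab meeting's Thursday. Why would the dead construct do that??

Most likely both groups are responding to the vector. Even an empty lentivector can cut blood diversity about as much as a vaccine. Your mutant is dead only for those epitopes, and it still delivers the same envelope (presumably VSV-G), Gag and Pol proteins, the rest of the insert, and any producer cell or serum proteins that copurified. Diversity reflects every expansion, while ELISPOT sees only responses to the peptides you add. If your 900 spots are per million cells, that's only about 0.1% of what you plated, which could easily be buried in a global diversity score.

The quickest test is an ELISPOT on leftover cells from both groups with the whole vector preparation, since envelope peptides alone can miss the response. Add envelope and Gag pools, any reporter and mock producer supernatant if cells allow. Responses above naive mice in both groups would support this. Less likely, inflammation or handling shifted the blood from naive toward memory cells, which CD44/CD62L staining and a buffer-only group would help sort out.

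Before Thursday, compare each mouse's log10(day 12 diversity/prebleed diversity) between groups, since only an excess drop over the mutant supports an epitope effect. Also compare V/J usage and the summed frequency of clones above 1%. These may separate the groups better, but judge any gap against the scatter between mice.

Next, call the significantly expanded clones in each mouse against its own prebleed, then cluster them with tcrdist3 or GLIPH2, since mice often use similar rather than identical TCRs. Clusters expanded in both groups are candidate vector responders. Those in several original mice and no mutants are your neoantigen candidates. Plot their summed frequency per mouse, labeled as exploratory because you selected them from the same data. Also check that identical nucleotide sequences don't dominate every day 12 sample, which would suggest contamination.

I'd show that beside the ELISPOT and diversity plots, and say that the repertoire narrowed after either construct, while the neoantigen response needs intact anchors. The diversity plot can't support epitope-driven focusing, and your control did its job by catching that.

For the eventual figure, sort tetramer-positive cells, sequence their TCRs, and track those clones in your existing blood data. Without tetramers, sort CD137-positive cells after overnight peptide stimulation. If these mice are still around, freeze viable splenocytes, and sequence matched empty vector and buffer-only groups next time.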